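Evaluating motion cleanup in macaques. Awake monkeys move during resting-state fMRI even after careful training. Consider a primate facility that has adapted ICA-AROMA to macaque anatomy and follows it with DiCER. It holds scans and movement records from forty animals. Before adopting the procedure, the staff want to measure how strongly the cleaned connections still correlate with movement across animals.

Process the whole cohort about ten times, using different ICA seeds and recomputing every later step. Calculate the average connection-motion correlation separately for each repetition, then report its mean and range. If an alternative procedure scores inside that range, the ranking depends on the run.

One pass is insufficient because ICA's random start changes which components are removed, and DiCER magnifies those changes. Pooling animals cannot be trusted to cancel them, while fixing the seed only preserves one arbitrary outcome. The evidence comes from humans, so use the repetitions to establish the spread in macaques.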